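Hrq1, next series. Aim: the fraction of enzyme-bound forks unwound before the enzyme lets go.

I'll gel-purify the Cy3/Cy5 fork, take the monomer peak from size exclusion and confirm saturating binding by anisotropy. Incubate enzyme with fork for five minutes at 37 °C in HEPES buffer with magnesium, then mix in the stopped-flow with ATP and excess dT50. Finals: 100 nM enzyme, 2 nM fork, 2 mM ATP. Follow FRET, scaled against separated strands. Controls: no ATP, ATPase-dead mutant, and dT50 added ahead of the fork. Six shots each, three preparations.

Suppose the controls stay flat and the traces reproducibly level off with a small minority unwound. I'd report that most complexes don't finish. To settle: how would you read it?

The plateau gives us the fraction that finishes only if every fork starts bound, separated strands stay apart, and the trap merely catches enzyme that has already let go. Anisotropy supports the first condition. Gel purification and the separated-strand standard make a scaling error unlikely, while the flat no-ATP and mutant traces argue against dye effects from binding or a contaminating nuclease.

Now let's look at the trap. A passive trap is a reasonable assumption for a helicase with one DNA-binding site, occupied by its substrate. Additional contacts can sometimes let a competitor hasten release, but we have no sign of that here. The essential requirement is that free enzyme cannot reload, and the flat dT50-first control shows this. Reannealing should be slow below 2 nM and would tend to erode the plateau.

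Would another mixing order give a truer answer? If we were measuring overall activity with repeated binding, a plateau from one starting condition could understate what Hrq1 can do, and comparing orders would be worthwhile. But we are asking what happens to an existing complex, so we must form it first and then supply ATP and trap together.

I would go ahead as planned and report that most preloaded complexes don't finish before the enzyme lets go, describing the amplitude as a single-turnover yield under the stated substrate, trap and mixing conditions.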